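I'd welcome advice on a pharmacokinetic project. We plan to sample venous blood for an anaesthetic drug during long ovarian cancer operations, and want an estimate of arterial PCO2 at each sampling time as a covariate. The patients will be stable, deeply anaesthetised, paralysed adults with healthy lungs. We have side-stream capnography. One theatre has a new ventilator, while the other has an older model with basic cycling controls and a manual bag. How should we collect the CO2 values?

Avoid the running end-tidal display, which dead space pulls about 5 mm Hg below arterial. Take your drug sample, then have the anaesthetist confirm that the circulation can tolerate a held breath.

On a ventilator that can pause, use 10 breaths per minute and an inspiratory-to-expiratory ratio of roughly 1:2. Hold the end of inspiration for 10 seconds, record PCO2 at the end of the first 4-second expiration, and return to normal ventilation. This takes away all of the average deficit and overshoots pre-hold PaCO2 by 1–2 mm Hg. It doesn't demonstrate an absence of dead space.

If the older machine cannot pause, substitute a sustained inflation at 30 cm H2O for 10 seconds, followed by the same expiration.

Is that sure to work? No. The pause is dependable on average in patients like yours, but single readings can stray by about 8 mm Hg. Sustained inflation is feasible, but its own accuracy has yet to be pinned down.

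Use the pause where available, and accept inflation readings only once they run about 1–2 mm Hg above paired, clinically needed gases. Draw arterial blood if they don't, if a patient becomes unstable, or if 8 mm Hg would change care.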